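A hasty reader of a brain perfusion map credits all the cortical signal to blood flow in tissue. Yet some labelled water reaches the surrounding fluid, and a model that sets this contribution to zero hands it to grey matter, inflating the estimate.

Likewise, a polymer film flattens faster when it slips on its support. Forbid slip in the model, and a good fit returns too low a viscosity. Both analyses charge an omitted process to the quantity being measured.

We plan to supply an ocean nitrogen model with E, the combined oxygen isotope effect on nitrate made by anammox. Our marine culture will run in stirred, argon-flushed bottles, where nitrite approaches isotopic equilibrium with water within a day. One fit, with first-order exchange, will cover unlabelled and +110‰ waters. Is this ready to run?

The prescribed exchange law could omit something too, leaving E to compensate as perfusion and viscosity do. Here that explanation is only probable, and no added term is known to cure it. With fast exchange, even E can shift by several per mil across waters, and the ocean model would inherit a blend. Revise the plan.

1. Add +25 and +55‰ waters, and run all four in triplicate.
2. Fit bottles individually, plotting E and every other parameter against water δ¹⁸O.
3. Pool only in the absence of a trend.
4. Otherwise, provisionally supply the near-natural estimate, with the full range for sensitivity tests.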